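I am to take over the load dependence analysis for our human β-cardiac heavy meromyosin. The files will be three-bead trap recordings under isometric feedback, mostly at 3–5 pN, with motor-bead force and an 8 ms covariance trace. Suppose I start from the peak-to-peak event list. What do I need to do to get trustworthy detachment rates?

I can't trust every ending. Covariance can rise briefly during an apparent attachment and be counted as detachment, even peak to peak. If myosin stayed bound, my lifetimes would come out short.

Before filtering or measuring, I'll compare force in short gaps with clear detachments at matching loads. A gap qualifies for merging only if it lasts under 16 ms, twice my window, and force never regains baseline. That rule is unproven, so I'll fit both ways. Where force in a qualifying gap outlasts normal relaxation, I'll merge.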